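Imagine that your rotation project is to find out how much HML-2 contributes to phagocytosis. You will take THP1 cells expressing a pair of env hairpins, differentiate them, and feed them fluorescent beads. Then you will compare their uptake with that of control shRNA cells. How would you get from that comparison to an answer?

Most of you would search the hairpin sequences, confirm that env dropped, and credit HML-2. But in these very cells, at least one HML-2 pool passes that search and lowers other endogenous retrovirus families anyway. Your beads cannot tell you which loss mattered.

So go back to your cDNA and measure about five other expressed families, including distant ones. Compare knockdown with control in three biological replicates, before and after differentiation. If others fall too, test each hairpin separately, and meanwhile title your figure "Phagocytosis after knockdown of several retroviral families."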